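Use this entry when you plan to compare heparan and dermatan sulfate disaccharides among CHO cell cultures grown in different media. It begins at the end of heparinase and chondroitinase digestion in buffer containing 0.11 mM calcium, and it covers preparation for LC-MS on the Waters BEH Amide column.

1. Add EDTA to 2.5 mM. Heat alone stops digestion, but without EDTA this column loses separation relatively quickly, a bench observation made without matched controls.
2. Heat at 95 °C for 10 minutes, then spin at 3364 × g for 5 minutes to pellet denatured protein.
3. Spin the supernatant likewise through a 30 kDa cellulose plate (Millipore MSUN03010). Polyethersulfone and polypropylene plates give off PEG-like polymers in water/acetonitrile, which can suppress ionization.
4. Mix 1:1 with acetonitrile in glass to suit the column, and inject.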